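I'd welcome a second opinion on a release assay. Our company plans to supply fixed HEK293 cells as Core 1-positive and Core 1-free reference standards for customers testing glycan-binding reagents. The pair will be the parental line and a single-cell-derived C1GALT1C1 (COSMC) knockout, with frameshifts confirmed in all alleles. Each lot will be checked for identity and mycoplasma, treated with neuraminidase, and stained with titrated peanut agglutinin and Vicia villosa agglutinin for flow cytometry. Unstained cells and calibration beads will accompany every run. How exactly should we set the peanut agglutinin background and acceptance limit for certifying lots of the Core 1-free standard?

What should background represent? I want the signal from identically treated cells with no Core 1. Unstained cells only give autofluorescence. Beads only standardize the instrument. Neither captures peanut agglutinin binding to other terminal galactose, including glycolipids exposed by neuraminidase.

Could the COSMC knockout define its own background? Only if it truly lacks Core 1. Confirmed frameshifts and clonal origin make surviving COSMC unlikely. But COSMC is the chaperone. The enzyme, C1GALT1, is still made, and a small fraction might fold without help. Neuraminidase would then uncover any Core 1 it produced. I can't be sure this happens in your clone. Still, a limit derived from that clone would silently pass it.

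Does Vicia villosa staining settle the matter? No. It shows abundant Tn, which can coexist with a little Core 1. Would galactose competition help? Not enough, since it blocks binding to both Core 1 and other galactosides. A large drop from the parental signal doesn't prove absence either.

What would give an independent floor? I'd use a confirmed C1GALT1 knockout in the same HEK293 background. It removes the enzyme itself while retaining the unrelated binding sites.

How would I set the limit? Fix, desialylate and stain that control alongside every lot, at one lectin concentration. Use parental cells to confirm that digestion and staining worked. Convert median fluorescence to bead units. From about twenty independent control preparations, set the upper limit at their mean plus three standard deviations. Also gate at the control's 99th percentile, and limit the fraction above it by the same rule. A lot must pass both.

So I'd certify against the C1GALT1 knockout, and compare your clone with it before printing the label. If yours stains reproducibly higher, call it Core 1-reduced and supply the enzyme knockout as the negative standard.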